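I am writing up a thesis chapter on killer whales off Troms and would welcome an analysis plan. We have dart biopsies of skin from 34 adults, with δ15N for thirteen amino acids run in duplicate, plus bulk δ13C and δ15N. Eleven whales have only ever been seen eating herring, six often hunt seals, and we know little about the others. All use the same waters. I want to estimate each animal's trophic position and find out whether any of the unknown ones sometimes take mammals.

Base your estimates on proline and phenylalanine. The textbook glutamic acid equation would place your whales near level 2, alongside grazing zooplankton, because their Glu − Phe spacing increases much less with each level than it supposes.

**Clean the data.** Find the peak size below which your duplicates stop agreeing, and exclude anything smaller.

**Test the seventeen known whales.** Calculate TP = 1 + (Pro − Phe − 3.1)/4.5. The target is one plus the mean trophic position of the prey, weighted by dietary share, so herring at 2.7 implies 3.7 for a pure herring-eater. Seal hunters should be higher. The formula is generally plausible for Norwegian skin samples, though fish-eaters may read about half a level high. It lacks support from cetacean feeding trials and findings differ between labs, so go no further with it if your references miss badly.

**Extend it to everyone.** Keep 4.5 throughout, then substitute 5.5 to see whether your conclusions survive. Treat that second value only as a sensitivity test, because it was tuned retrospectively to fish-eaters.

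**State the uncertainty.** With analytical standard deviations sPro and sPhe, use SD = √[sPro² + sPhe² + 1.7² + (2.2 × (TP − 1))²]/4.5. Expect around one and a half levels. Contrasts among your own biopsies are firmer than that, but do not rank them against teeth, other populations or other species.

**Examine the baseline.** Seal hunters can have higher phenylalanine without travelling. Regress summed phenylalanine and lysine against each bulk isotope. Tight relationships point to baseline differences, and loose ones in whales sharing waters point to trophic enrichment.

**Look for occasional mammal-eaters separately.** TP and Glu − Phe can both miss them, and threonine is no dependable backup in skin. Run complete-linkage clustering on Euclidean distances among untransformed Ala, Asp, Glu, Gly, Leu, Lys, Phe, Pro and Ser values, and let the known whales identify the clusters. Allow for roughly one assignment in four being wrong, and for hunting more than a few months ago leaving no trace.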